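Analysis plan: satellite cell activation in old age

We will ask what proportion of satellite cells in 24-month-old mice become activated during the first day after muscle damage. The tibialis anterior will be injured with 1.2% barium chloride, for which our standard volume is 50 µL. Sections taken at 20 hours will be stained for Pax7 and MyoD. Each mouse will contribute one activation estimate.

The injection volume will be settled first. In young adult mouse tibialis anterior, 50 µL leaves far fewer detectable satellite cells at 18 hours than 10 µL, which itself costs about half. The effect is not established in old mice, and successful regeneration would not exclude it.

A pilot in 24-month-old animals will therefore compare 50 µL, 10 µL and no injury at 20 hours. We will sample several levels and count Pax7-positive cells per fibre within damaged regions. Spared patches will be scored separately, since including them would favour the smaller injection.

If 50 µL leaves fewer cells, we will adopt 10 µL, provided it damages enough muscle. Poor coverage will prompt work on needle placement first. If counts match, we will choose the more uniform injury and still compare with uninjured muscle, because both groups may be depleted. This pilot measures loss without explaining it.

The main study will use the selected volume and report absolute counts beside the MyoD-positive percentage of remaining cells.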